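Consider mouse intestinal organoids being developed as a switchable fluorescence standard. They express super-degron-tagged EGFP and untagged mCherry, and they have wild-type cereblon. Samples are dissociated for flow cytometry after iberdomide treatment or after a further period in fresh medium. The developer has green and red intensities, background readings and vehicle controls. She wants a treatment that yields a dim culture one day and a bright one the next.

Choose the dose by what happens after washout, starting near 10 nM. The reason follows from the balance dP/dt = s − (k + d)P, where P is reporter abundance, s is synthesis, k is basal loss and d is drug-induced loss.

In mouse cell lines, d is already near its ceiling at 10 nM, so extra drug barely accelerates depletion. If washing set d to zero while s and k stayed constant, P would rise steadily. Yet after 0.1–1 μM, P rises at 3 h and falls by 6 h despite rewashing. Those assumptions therefore fail, possibly through retained drug, and an early rise proves little. After 10 nM, roughly 70% returns within 3 h and persists at 24 h.

Green intensity includes background and scales with expression, so estimate P as (EGFP − background)/mCherry, using geometric means of mCherry-positive cells, divided by vehicle.

Organoids may behave differently. Apply 1, 3, 10 and 30 nM for 6 h, wash, and measure at 0, 3, 6 and 24 h. Accept the lowest dose with sufficiently small P(0) and with P(6) and P(24) near or above P(3).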